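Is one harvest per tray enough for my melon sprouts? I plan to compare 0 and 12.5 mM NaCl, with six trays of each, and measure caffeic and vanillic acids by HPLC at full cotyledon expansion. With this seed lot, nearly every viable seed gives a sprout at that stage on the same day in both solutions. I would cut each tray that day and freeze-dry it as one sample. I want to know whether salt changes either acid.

Yes, one harvest is enough here.

The time to worry is when a melon lot develops unevenly. Sprouts that reach full cotyledon expansion a week apart can differ severalfold in phenolic acids, which is generally more than mild salt changes them. Mixing those picks can blur a response, and if salt increases the share of late sprouts, the mixture can change even when neither group's chemistry does.

You say, though, that nearly all your sprouts are ready on the same day in both solutions. That leaves no substantial late group, and the odd straggler carries too little mass to move a tray's concentration. A second round of assays would not change your answer.

Cut the fully expanded sprouts on the planned day, and record their number and weight for each tray. Freeze-dry and grind each tray's harvest, then express both acids per gram of dry mass. The tray is your replicate, so compare the six salted trays with the six controls, just as you intended.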